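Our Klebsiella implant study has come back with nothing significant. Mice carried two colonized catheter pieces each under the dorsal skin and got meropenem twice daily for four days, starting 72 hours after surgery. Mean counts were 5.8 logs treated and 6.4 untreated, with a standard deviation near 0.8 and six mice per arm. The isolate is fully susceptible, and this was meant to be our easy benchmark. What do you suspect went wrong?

I suspect too little meropenem exposure, in a study too small to detect the resulting modest effect. Your 0.6 log difference has a 95% confidence interval of roughly -0.4 to 1.6, so the drug may well have worked.

- Meropenem depends on time above MIC, and its half-life in mice is only about 20 minutes, so twice daily dosing leaves most of the day uncovered. Try 100 to 200 mg/kg subcutaneously every four to six hours, freshly prepared. Consider adding cilastatin, since mice break meropenem down rapidly.
- Six mice per arm gave you only about 20% power. You would need around 29 for 0.6 log, 12 for one log, or six for 1.5 logs. Average the two log counts within each mouse, because the pieces are not independent.
- A 72-hour biofilm tolerates beta-lactams whatever the MIC. Starting at 24 hours should widen the window.
- If your pieces are intact tubes, they have no flow and can plug with tissue, which may shelter luminal bacteria from the drug. Splitting them lengthwise before inoculation and implanting them opened lumen down against the tissue may help.

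Next, pilot vehicle against intensified dosing started at 24 or 72 hours, with baseline counts at each start and a few plasma levels. If both starts work, dosing was the problem, whereas success only at 24 hours suggests biofilm tolerance or a lumen that has since plugged. If killing stays poor despite good plasma levels, compare intact and split pieces before blaming tolerance.

If nothing works, or overnight dosing is impractical, use levofloxacin or ciprofloxacin as your benchmark, provided the isolate is susceptible. They need fewer injections and generally do better against biofilm.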